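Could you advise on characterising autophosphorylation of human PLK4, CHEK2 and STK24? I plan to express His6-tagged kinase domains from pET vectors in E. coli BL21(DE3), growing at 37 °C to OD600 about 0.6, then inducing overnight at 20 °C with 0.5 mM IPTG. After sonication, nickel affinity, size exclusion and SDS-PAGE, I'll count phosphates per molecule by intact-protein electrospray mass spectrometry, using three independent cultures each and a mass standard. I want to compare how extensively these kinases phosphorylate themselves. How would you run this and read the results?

Your induction step also runs an uncontrolled overnight kinase reaction. T7 expression crowds nascent and folded chains together with millimolar ATP and little opposing phosphatase activity. Active molecules can phosphorylate neighbours that are still folding, including at sites normally buried. This could add several phosphates or more, as much as the differences you want to measure. Nickel affinity and size exclusion then select the soluble survivors, and independent cultures will reproduce the same bias.

The tag can contribute too. In BL21(DE3), N-terminal His tags can acquire gluconoyl or phosphogluconoyl groups, adding 178 or 258 Da. These are usually minor and distinguishable from the 80 Da phosphate ladder, and tag cleavage removes them.

As planned, you will probably see heterogeneous, often heavy phosphorylation that reflects production history and cannot rank the folded enzymes. I would co-express lambda phosphatase, or treat with it and then remove it, and confirm near-zero starting counts. Then incubate equal kinase concentrations with MgATP and follow intact mass over time, comparing rates and intensity-weighted mean counts while allowing for an activation lag. Include kinase-dead controls and map the sites. Those present after ordinary expression but never regained in vitro are probably products of expression conditions.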